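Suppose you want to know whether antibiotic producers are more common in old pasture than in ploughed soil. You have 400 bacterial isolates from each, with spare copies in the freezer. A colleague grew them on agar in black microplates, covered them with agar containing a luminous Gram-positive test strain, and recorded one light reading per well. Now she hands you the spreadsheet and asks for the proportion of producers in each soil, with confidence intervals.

Repeat the screen with the reporter added in broth before you estimate either proportion. In agar, reporter cells can die above a strong producer yet survive as a glowing rim at the wall, probably because hydrophobic antibiotics diffuse poorly. Your reader sums the whole well. Healthy reporters shine at least a thousand times above background, so one percent of that light can hide a producer. If one soil favours such compounds, your comparison is biased, and confidence intervals will not reveal it.

So regrow the isolates, add 100 µL of reporter in broth, and read at 24 hours, then at 48 for slower producers. Don't count mere dimming, because nonproducers competing with the reporter can cause that too. Count only wells at or below the mean of reporter-free blanks plus four standard deviations.

The evidence covers few reporters, and broth helps some more than others, so check your cutoff with known nonproducers and a hydrophobic-antibiotic producer. Confirm hits independently. Then calculate your proportions, stating that weak producers go uncounted.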